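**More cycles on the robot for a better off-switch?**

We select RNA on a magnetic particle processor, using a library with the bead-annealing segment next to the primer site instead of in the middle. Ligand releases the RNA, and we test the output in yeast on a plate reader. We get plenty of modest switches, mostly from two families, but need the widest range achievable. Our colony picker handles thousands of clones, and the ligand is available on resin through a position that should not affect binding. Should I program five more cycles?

More cycles will probably just concentrate those two families. Your robot is doing Capture-SELEX, and wherever you put the annealing segment, some aptamers will fold it away. They never load onto the particles, and they may include your strongest repressor.

Start a separate arm from the original library on that resin. Do about ten rounds of blank-resin preclearing, binding, a twelve-volume wash and elution with around 500 µM ligand. Keep every round and extend the washes once recovery rises. Clone rounds six, eight and ten, and keep colonies that express without ligand. Normalise each to a constitutive second fluorophore and take the minus-ligand to plus-ligand ratio.

Then let your picker loose on the late rounds, and don't quit after a few flat plates. Resin doesn't select for switching, so you are hunting single wells. Allow 3/f colonies for 95% odds, meaning 1,800 for a one-in-600 hit. Retransform standouts, verify dose response and specificity, and try different closing stems.

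The track record is too short to promise a better switch. Loading each hit onto your particles will tell you whether the robot could have kept it.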